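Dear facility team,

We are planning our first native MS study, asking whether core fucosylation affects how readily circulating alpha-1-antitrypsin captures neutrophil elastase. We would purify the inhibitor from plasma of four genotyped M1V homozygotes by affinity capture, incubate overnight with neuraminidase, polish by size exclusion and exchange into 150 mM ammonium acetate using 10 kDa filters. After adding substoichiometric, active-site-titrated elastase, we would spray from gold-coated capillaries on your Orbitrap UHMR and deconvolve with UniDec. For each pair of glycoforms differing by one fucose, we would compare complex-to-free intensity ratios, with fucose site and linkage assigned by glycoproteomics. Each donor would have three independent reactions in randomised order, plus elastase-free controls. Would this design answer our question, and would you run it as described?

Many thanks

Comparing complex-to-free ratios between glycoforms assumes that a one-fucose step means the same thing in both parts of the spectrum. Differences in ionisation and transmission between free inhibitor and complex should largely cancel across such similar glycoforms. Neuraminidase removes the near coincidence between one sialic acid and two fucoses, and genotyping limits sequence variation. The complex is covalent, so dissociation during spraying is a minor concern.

The neuraminidase step, however, also changes the molecule being tested. Circulating antitrypsin is sialylated, so does a fucose do the same job once the sialic acids are gone? Core fucose sits at the base of the glycan and could act by positioning the outer arms, in which case it could stay attached yet lose its effect. Principle goes no further than that possibility. Limited experimental evidence indicates that one fucose favours elastase complex formation by sialylated M1V, and that desialylation abolishes the advantage. The design is therefore likely to give a misleading null.

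None of the planned controls would expose this. Elastase-free samples show the starting glycoforms but say nothing about capture. Glycoproteomics would correctly find the core fucose still in place. All four donors and every randomised replicate would receive the same digestion, so they would agree on the same misleading answer.

One change is needed. Split each donor's purified inhibitor, incubate one half without neuraminidase, and run three reactions on each half with the same substoichiometric elastase dose. Divide the monofucosylated form's complex-to-free ratio by that of its non-fucosylated partner, using the digested spectra to help assign the more crowded sialylated peaks. The untreated half answers the question about circulating protein, and a value above one there, falling to about one after digestion, would show that the effect depends on sialic acid.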